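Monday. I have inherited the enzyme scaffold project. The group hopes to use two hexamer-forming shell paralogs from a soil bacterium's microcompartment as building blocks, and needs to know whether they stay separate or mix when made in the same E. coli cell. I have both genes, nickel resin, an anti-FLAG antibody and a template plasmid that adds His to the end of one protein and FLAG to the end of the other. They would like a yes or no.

The quick route is to drop both genes into the template. But if the blot came back faint, could I honestly say that they stay separate? I would have tested only one placement of the tags, and placement can decide whether mixing is readily seen.

I am thinking of Synechocystis CcmK4, which seems to get clipped when tagged at its C-terminus. Its association with CcmK3 looks weak with same-end tags and clear with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. I cannot simply copy that layout, though. It rests on qualitative blots, and CcmK1 and CcmK2 do fine with two C-terminal tags.

So I will begin by expressing each of my proteins alone, with a short tag on one end or the other, and noting solubility and extra bands. An insoluble one stays in, because its partner might rescue it.

Next comes the part I must not skip, which is co-expressing all four combinations: both tags N-terminal, both C-terminal, and the two opposite-end arrangements. Each gene gets its own T7 promoter and terminator. I will grow the cultures side by side at 37°C and induce for three to four hours with 0.2 mM IPTG.

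I also need to know what good mixing looks like. A further culture will make His-tagged and FLAG-tagged copies of the bait together.

After nickel capture, I will stain one gel and blot another for FLAG. Wherever bait is missing, I will record the lane as uninformative, since an aggregating partner could have dragged it down. The layout with plentiful, intact bait and the strongest FLAG band becomes our parent construct.

If they co-purify, I will ask for native mass spectrometry to isolate the hexamer and break it into monomers. My report will cover mixing in E. coli only, leaving native shells open.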